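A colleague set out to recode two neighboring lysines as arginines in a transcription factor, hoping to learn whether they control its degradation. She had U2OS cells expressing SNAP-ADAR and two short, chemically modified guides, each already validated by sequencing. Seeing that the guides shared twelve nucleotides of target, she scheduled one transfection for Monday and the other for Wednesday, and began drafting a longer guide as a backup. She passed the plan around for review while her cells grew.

The first attempt should be both existing guides in a single mix, each at its validated dose. Her schedule guards against lasting occupancy, yet such guides seem to bind only briefly, leaving an edited transcript free for the next guide. Staggering costs days while the first edit is diluted by new RNA. Because support for mixing is still limited, she should compare the pair with each guide plus a non-overlapping, enzyme-recruiting partner at equal total dose. Separate deliveries or a longer guide deserve attention only if the overlapping pair specifically edits worse.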